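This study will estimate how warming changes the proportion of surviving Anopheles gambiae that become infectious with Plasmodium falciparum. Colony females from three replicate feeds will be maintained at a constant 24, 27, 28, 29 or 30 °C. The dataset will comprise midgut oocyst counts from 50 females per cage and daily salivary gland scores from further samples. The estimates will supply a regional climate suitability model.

We will estimate conversion, C, the probability that an oocyst-positive female ever becomes gland-positive, separately at every temperature. Midgut and gland data will be fitted jointly, with gland prevalence equal to O × C × F(t), where O is oocyst prevalence and F(t) is the completed fraction of successful infections. The suitability model will receive O × C.

O alone would miss the failure of established infections above 28 °C, overstating infectiousness around sevenfold at 30 °C. Because evidence there is sparse, we will check each feed's C against plateau gland prevalence divided by O.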